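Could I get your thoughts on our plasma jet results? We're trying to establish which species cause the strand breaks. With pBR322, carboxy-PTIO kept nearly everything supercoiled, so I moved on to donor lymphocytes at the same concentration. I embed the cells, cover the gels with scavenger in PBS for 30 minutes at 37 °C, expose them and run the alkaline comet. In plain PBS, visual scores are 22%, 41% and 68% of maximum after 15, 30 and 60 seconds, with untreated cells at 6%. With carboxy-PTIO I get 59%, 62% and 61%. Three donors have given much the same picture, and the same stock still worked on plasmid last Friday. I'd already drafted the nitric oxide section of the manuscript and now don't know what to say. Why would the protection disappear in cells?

My best bet is that carboxy-PTIO is itself damaging the lymphocytes, which it can do even while protecting plasmid. Your scores sit near 60% regardless of exposure, well above plasma alone at 15 seconds, which suggests the damage was there before the jet came on. It could even be masking protection, since longer exposure adds nothing. It seems harmless or protective in some other cells and assays, though, so check it in yours.

I'd consider these causes, in order:

1. The concentration is too high for cells. The mechanism is uncertain, but carboxy-PTIO is redox active, and cells supply reductants, metals and nucleases that purified plasmid lacks. Titrate down and shorten the preincubation to 5 to 10 minutes.
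2. The solution is at fault. Solvent or a pH shift could harm cells while sparing plasmid, so check the final pH and match the vehicle.
3. Plasma converts the scavenger into something damaging. This fits the flat response less well, but you can test it by adding exposed solution to unexposed gels, with exposed PBS for comparison. If confirmed, change scavenger.

The quickest test is carboxy-PTIO without plasma, at your current concentration and at 3-, 10- and 30-fold dilutions, for the same 30 minutes at 37 °C. Include vehicle and gas-only controls, check viability in parallel and score blind. A score near 60% with scavenger alone and a clean vehicle control would settle it. Don't subtract that background, as a high, flat curve would then look like complete protection. Repeat the time course at the highest harmless concentration, confirming that it still protects plasmid.

If there is no usable concentration, try oxyhaemoglobin as an extracellular NO trap, with its own unexposed control. I'd include catalase at around 500 U/mL either way, because hydrogen peroxide often accounts for much of the plasma damage in cells.

Keep the draft, but limit the claim to carboxy-PTIO protecting plasmid DNA. It reacts with other radicals as well, and NO itself is poor at breaking strands, so you'll need independent evidence for NO-derived species. The lymphocyte data don't yet argue for or against them.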